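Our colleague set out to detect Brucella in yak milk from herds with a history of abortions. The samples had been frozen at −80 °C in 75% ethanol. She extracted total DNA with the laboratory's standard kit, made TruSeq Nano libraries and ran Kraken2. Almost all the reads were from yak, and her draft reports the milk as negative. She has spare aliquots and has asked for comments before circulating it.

The negative call is premature. With host DNA occupying nearly the whole library, a scarce bacterium could easily contribute no reads. The most useful change is to deplete host DNA from the spare aliquots.

The preservative should not deter her. It is reasonable to fear that ethanol-damaged bacteria will lose their DNA during nuclease treatment, but Brucella in such milk can remain detectable after depletion at only a few dozen cells per mL. That tolerance is established only narrowly, for one organism and one kit, and some loss may occur.

She should check it by dividing several aliquots between depleted and undepleted preparations. Known negative milk should run alongside, both unspiked and spiked before preservation under appropriate containment. If depletion raises target reads per million distinctly above background, she should use it throughout.

Each preparation starts with 4 mL of thawed, well-mixed sample, representing 1 mL of milk. She should pellet it at 16,000 × g, carefully remove all supernatant and resuspend in 200 µL of PBS. HostZERO depletion comes next, and must be complete before the 3 minutes of bead beating at 50 Hz in a precooled mill. Low yields are normal. Below 2 ng/µL, she should use a fixed 50 µL for the library.

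Her Kraken2 hits need BLAST confirmation, and both kits need sequenced blanks. Increases in Pseudomonadaceae, Bradyrhizobiaceae, Rhizobiaceae, Burkholderiaceae or Corynebacteriaceae may simply reflect reagents. Her original extracts remain valuable for Staphylococcaceae, Moraxellaceae, rare families and resistance genes, all of which depletion can diminish.

For the final run, pilot reads per million multiplied by millions of reads sequenced gives the expected target count. She should aim for about 1,000 to name the species, or 4,000 for the strain or a near relative, selecting the candidate genome with the fewest SNPs per covered base after mapping.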